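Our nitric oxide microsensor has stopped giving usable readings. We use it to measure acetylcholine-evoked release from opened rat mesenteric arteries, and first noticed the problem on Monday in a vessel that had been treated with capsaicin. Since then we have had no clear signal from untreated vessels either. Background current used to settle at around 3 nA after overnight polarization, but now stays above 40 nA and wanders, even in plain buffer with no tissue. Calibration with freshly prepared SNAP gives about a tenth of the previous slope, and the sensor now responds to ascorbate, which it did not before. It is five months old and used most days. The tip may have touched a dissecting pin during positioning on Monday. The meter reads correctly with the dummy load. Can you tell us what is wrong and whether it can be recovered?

The sensor's selective membrane is almost certainly damaged, probably from touching the pin, with five months of use perhaps contributing. The new ascorbate response is the strongest evidence, because an intact membrane excludes it. A high, wandering background in plain buffer fits the same fault, and the dummy load clears the meter. Capsaicin would not explain these changes.

Recovery depends on the design. If it has a replaceable membrane sleeve, fit a new sleeve with fresh filling solution, avoid trapping bubbles, and polarize overnight. That has a good chance of working unless the electrode underneath is cracked. If it is a coated carbon fibre or similar solid microsensor, it generally needs replacing. Recoating is worthwhile only if you make your own electrodes and the fibre is intact.

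Before discarding it, inspect the tip under a microscope, rinse it with distilled water, dry the connector, and check any separate reference electrode. Then give it one night polarized in clean buffer. Moisture or a poor reference can cause drift, although neither explains the lost selectivity. Avoid wiping or sonicating the tip. I would order a replacement now, and borrowing a working sensor for the same cable and meter is the quickest confirmation.

Accept a repaired sensor only if the background settles near its former 3 nA, the calibration is linear with roughly the old slope, and 100 µM ascorbate gives a negligible response. Calibrate at the experimental temperature with your usual copper catalyst for SNAP, and test ascorbate separately because it accelerates NO release from SNAP. Then confirm in an untreated artery that the acetylcholine signal is suppressed by 100 µM L-NAME.

Exclude the recordings from Monday onwards and repeat the capsaicin experiment, since that trace cannot tell you anything about its effect. When you do, keep the pins low and away from the recording site, and approach under the microscope to a fixed height on the micromanipulator. Run a time-matched vehicle artery too, because the CGRP released by capsaicin can suppress endothelial NO production, so a weak signal in the treated vessel alone may be real.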